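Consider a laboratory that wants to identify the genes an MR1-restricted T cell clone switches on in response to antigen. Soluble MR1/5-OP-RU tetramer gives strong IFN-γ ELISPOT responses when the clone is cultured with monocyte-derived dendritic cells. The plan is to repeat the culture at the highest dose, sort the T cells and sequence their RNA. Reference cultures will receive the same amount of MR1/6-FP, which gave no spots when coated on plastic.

The reference must be validated before sequencing. MR1/6-FP that is silent on plastic can activate a clone at high doses with dendritic cells, and an activated reference would hide real response genes.

Titrate both tetramers at matched concentrations in the complete coculture, from well below 0.1 pM to the planned dose. Sequence at a dose where 5-OP-RU gives a clear, unsaturated response and 6-FP matches cocultures given no tetramer. The control's upturn is unexplained and known from only one clone, so this titration must establish whether and where it occurs.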